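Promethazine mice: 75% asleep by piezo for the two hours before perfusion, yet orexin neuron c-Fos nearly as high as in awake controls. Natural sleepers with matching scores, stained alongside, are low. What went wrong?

Most likely the piezo scored sedated wakefulness as sleep. It relies on stillness and regular breathing, which promethazine can produce in an awake mouse. Your low natural sleepers argue against a staining problem.

I'd consider these explanations in order:

1. The mice were still but awake. Record EEG/EMG with piezo in four to six mice, crossing over drug and vehicle at the same dose and clock time. Inspect the raw traces and muscle tone, since promethazine's antimuscarinic action can slow the waking EEG.

2. They slept while orexin neurons stayed active. H1 blockade acts largely downstream of these cells, so this could be a real result. If EEG confirms sleep, low cortical c-Fos would support it.

3. The c-Fos reflects earlier arousal. The protein peaks one to two hours after activation, so dosing just before your window could leave a signal. Include identically handled vehicle controls, habituate to dosing, and perfuse three to four hours afterward if sedation lasts.

The quickest first check is to stain spare sections for c-Fos in cortex and the hypothalamic paraventricular nucleus. High cortical signal favors wakefulness, while strong paraventricular signal suggests stress. If EEG isn't available, compare video and responses to a gentle stimulus in separate mice, and report the 75% as piezo-scored immobility.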